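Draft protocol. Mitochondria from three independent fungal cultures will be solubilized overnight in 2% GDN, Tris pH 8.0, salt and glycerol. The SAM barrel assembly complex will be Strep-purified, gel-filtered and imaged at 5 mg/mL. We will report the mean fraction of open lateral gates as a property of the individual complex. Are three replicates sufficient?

Comments. All the replicates share one route out of the membrane. Any contacts created along that route will recur each time, so agreement cannot expose them. In this kind of buffer, SAM makes artificial inverted dimers with open gates. Your mean could be precise yet too high, while discarding dimers would shrink every dataset. Three cultures are a reasonable start once pairing is suppressed. Arginine helps, probably by interfering with nonspecific contacts.

1. Add 200 mM arginine to the solubilization, wash and elution buffers, and recheck their pH.
2. Omit it from gel filtration.
3. Compare treated and untreated concentrates by blue-native PAGE.
4. If dimers still dominate, screen additives for thermal stability and aggregation, and repeat that comparison with hits present from extraction.
5. Run the three cultures under the chosen condition, score only single complexes, and use their spread to decide whether more are needed.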